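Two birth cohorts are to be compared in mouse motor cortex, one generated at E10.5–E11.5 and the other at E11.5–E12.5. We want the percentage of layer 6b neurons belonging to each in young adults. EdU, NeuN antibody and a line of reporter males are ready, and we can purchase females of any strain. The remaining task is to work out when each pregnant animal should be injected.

Every adult section comes from an animal that survived the labeling, the birth and the nursing period. The injections therefore determine both how many cells are marked and whether there is a brain to count.

EdU enters DNA only during S phase and is cleared quickly. Considering the cells alone, you would shorten the interval until no S phase could fit between doses. Yet each added dose brings more EdU and more handling. The useful yield is survival multiplied by coverage, and near-perfect coverage is worthless when survival is near zero. Survival also appears to depend on stage, so each day needs its own solution.

1. Give survival a good start by mating ICR females to the reporter males, and assign separate dams to each 24-hour window. Count noon on the plug day as E0.5.
2. For E10.5–E11.5, inject 15 mg/kg intraperitoneally six times, four hours apart, totaling 90 mg/kg. Allow for about 40% of pups dying.
3. For E11.5–E12.5, that regimen can eliminate nearly the whole cohort. Inject 15 mg/kg four times, six hours apart, totaling 60 mg/kg.
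4. Record stillbirths and abandonment in pilot litters, since the four-dose survival rate is not known precisely. If losses are severe, drop injections and widen the gaps. Smaller doses at unchanged frequency are unproven because handling may contribute.
5. At birth, compare labeled subplate density with a single-injection control. Expect roughly sixfold for the earlier window and fivefold for the later one.
6. In adults, take the 50 µm band above the white matter and divide cells positive for both EdU and NeuN by all NeuN-positive cells. Repeat at several rostrocaudal levels, because the fraction varies with location.

Even if the two fractions sum to about one, saturation is not proved. Dividing progenitors pass label to their descendants, so the cohorts can overlap. Changing the strain, stage or analog requires a new pilot.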